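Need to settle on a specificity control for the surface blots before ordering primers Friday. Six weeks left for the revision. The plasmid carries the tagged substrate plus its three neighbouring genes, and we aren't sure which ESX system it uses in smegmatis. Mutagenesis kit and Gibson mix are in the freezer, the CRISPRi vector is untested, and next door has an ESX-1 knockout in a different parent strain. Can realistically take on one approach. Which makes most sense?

Check whether the neighbouring genes include an upstream esx pair (two adjacent WXG100 proteins of about 100 residues). If so, I'd delete both from the plasmid by Gibson assembly, preserving the promoter and the substrate's ribosome-binding site, coding region and tag. This can remove the surface signal, whereas a secretion motif mutant can vanish from the medium yet remain detergent-extractable. Pair dependence isn't established for every substrate, so pilot it. You don't need to know which ESX system is responsible, and the control stays in your own strain and plasmid.

If there is no pair, use the mutagenesis kit on the YxxxD/E motif, changing both the tyrosine and the acidic residue to alanine with one primer pair, though even this may not clear the surface. The motif usually sits just after the N-terminal helix-turn-helix. If your substrate lacks one, look in the neighbouring genes, since a partner often carries the signal.

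- In weeks one and two, make the mutant, sequence the whole plasmid and electroporate it alongside the wild type.
- In week three, check whole-cell expression in three transformants and run a pilot extraction.
- In weeks four and five, run three biological replicates, leaving week six spare.

Blot whole cells, surface extract, extracted pellet and culture filtrate from wild-type, mutant and untagged strains, loading equal cell equivalents. Use fresh pellets and probe for GroEL2 to check leakage. You want the mutant present in cells but missing from both extract and filtrate. Blocked substrates can be less stable, so include a wild-type dilution series to show that you would have detected a weaker signal.

On Friday, also order primers for the substrate's and any partner's motif, and for a short deletion of the motif region. They are cheap insurance if the first mutant still reaches the surface, for instance because chromosomal esx copies compensate.

The other approaches make sense mainly if the reviewer explicitly asked which system is involved. In that case, borrow the ESX-1 knockout together with its own parent, accepting that unchanged export would leave you without a negative control. I wouldn't spend these six weeks on untested CRISPRi with an uncertain target.

In your manuscript, describe the export as dependent on the esx pair or the motif, whichever you show, and leave the system unnamed.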